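When a measurement depends on an incidental trait as well as the property of interest, groups that differ in the trait will seem to differ in the property.

Hardness, for example, is used to judge the protein network in a legume gel. Thick suspensions trap air, and heating enlarges the bubbles. Heated gels can then crush more easily, probably because of the voids, and their networks get blamed.

Likewise, picture memory tests often credit the answer "new" to a lookalike image as detection of a change. Simply failing to recall the original earns that credit too, which can reverse the ranking of emotional and neutral scenes. Both fields need to separate the contributions.

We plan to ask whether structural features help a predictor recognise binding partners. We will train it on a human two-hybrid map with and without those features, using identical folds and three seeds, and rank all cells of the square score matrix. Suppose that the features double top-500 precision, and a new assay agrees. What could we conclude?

The two versions may differ in which kind of pair they select, and that alone moves precision. The share of self-pairs acts like the voids or the forgetting. Self-interactions are far denser than interactions between different proteins, so features that merely promote the diagonal could produce the whole gain. The assay would agree, because homodimers are real. We could conclude that more interactions were found, but not yet more partners. Since homodimers have value, unlike bubbles, keep them as a separate result.

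1. Count self-pairs in each version's top 500 and confirmations.
2. Mask the diagonal and training pairs, and remove self-interactions from the held-out positives.
3. Take a new top 500, recompute precision, and assay pairs from these lists.
4. Compare the versions separately on self-pairs, including a random baseline.
5. Credit the features with better partner recognition only if the gain persists off the diagonal.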